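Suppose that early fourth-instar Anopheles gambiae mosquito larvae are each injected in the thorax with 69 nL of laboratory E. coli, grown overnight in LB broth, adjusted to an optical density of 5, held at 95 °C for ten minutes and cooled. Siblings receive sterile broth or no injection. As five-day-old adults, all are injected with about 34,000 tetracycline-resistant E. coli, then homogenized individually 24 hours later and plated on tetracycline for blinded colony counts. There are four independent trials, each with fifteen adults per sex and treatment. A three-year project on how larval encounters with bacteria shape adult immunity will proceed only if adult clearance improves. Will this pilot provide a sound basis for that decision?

Ten minutes at 95 °C kills E. coli, so these larvae will receive a single dose of dead bacteria, whereas the project concerns bacterial encounters in general. I first wonder whether that dose will register at all. An optical density of 5 means a few billion cells per milliliter, so 69 nL delivers a few hundred thousand. Peptidoglycan survives heating and activates the insect Imd pathway, making an initial response likely.

The harder question is whether it lasts. The rest of the fourth instar, pupation and five adult days put the challenge more than a week away, with extensive tissue remodeling in between. Dead cells are engulfed, and their peptidoglycan is degraded by host amidases with nothing to replace it. Live bacteria can multiply, keep shedding stimulatory fragments, damage tissue and sometimes persist into the adult. If better adult clearance depends on that sustained stimulation, the pilot could show nothing even though real larval infection has a strong effect. Killed bacteria can prime some insects, so success is possible, but failure would be ambiguous, and failure is what cancels the project.

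Wounding or broth ingredients might alter immunity on their own, but the broth and uninjected siblings account for that. Resident bacteria might inflate the counts, but tetracycline should largely restrict growth to the challenge strain. As for noise, sixty adults per sex and treatment can resolve about half a standard deviation in log counts if the four trials are reasonably consistent, which is adequate for a pilot.

I would not let the three-year decision rest on this version. Add a group of larvae injected with live, tetracycline-sensitive E. coli at a dose most survive, so that carryover cannot be counted as challenge bacteria, and judge the project mainly on that group against the broth controls. I cannot say that the heated preparation will fail, but I am quite sure its failure alone would be too little reason to abandon the question.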